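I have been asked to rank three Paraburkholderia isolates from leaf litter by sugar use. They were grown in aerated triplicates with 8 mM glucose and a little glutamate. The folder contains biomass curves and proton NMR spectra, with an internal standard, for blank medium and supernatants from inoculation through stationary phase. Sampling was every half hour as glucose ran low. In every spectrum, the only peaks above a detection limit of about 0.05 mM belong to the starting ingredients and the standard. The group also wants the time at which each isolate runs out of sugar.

My first question with this genus is whether the glucose that disappeared really left the medium. Burkholderia and its relatives can turn much of it, sometimes most, into extracellular gluconate and consume that later. This can happen with no glucose dehydrogenase in the annotation, so a genome search would not settle it. Where it happens, I need the sum of glucose, gluconate and any 2-ketogluconate.

Here the spectra settle it. Both acids would give proton signals, and no new signals appear at any time. The series covers early growth and is dense around depletion, where a temporary peak would be easiest to miss. Oxidation products are negligible beside 8 mM, so I can treat glucose loss as uptake.

I will first convert the glucose integrals to concentrations against the internal standard, accounting for proton numbers and both anomers. The blank medium gives me G(0).

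Next I will calculate 6 × [G(0) − G(t)] for each flask, which gives mmol of sugar carbon per litre when G is in mM. If a flask has gone from 8 to 3 mM, it has consumed 30 mmol/L.

Then I will plot glucose beside biomass and use the spread of the triplicates to decide when the decline begins. I will rank the isolates at shared times before any has run out, since their totals will converge afterward. Differences that the replicates cannot resolve will be reported as unresolved.

For exhaustion, I will give the half-hour interval in which glucose drops below detection.

Last, I will integrate glutamate and check that the carbon removed from both substrates can account for the biomass, with room for respiration. My report will state that no oxidation products were detected during growth in this medium, and it will give the ranking from glucose. No further assays are needed.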